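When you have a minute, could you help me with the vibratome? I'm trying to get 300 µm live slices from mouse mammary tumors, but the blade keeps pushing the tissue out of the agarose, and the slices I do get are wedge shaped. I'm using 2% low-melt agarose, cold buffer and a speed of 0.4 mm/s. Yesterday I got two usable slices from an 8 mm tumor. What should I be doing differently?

It sounds as though the tumor is tougher than the agarose holding it, so the blade pushes it over before cutting, which also gives you wedges. I'd go to 4% low-melt agarose, slow to about 0.1 to 0.2 mm/s, and glue the tumor itself to the plate.

Trim away all the fat and loose capsule, since these snag the blade and keep agarose from gripping. Halve the 8 mm tumor to make a piece 3 to 4 mm tall with a flat base. Blot it well, because a film of buffer lets it slip out. Fix the cut face down with a thin layer of cyanoacrylate, set a cut-off syringe barrel around it as a mold, and pour in agarose at about 37°C. Chill until firm and remove the mold, leaving 2 to 3 mm of support all around.

Use a fresh blade for each tumor, with an amplitude of about 1.5 to 2 mm if adjustable, and increase that if the tissue still drags. Check that the blade and plate are tight, and keep the bath ice cold so the agarose stays stiff. Discard the first slice or two while you level the face. If a slice hangs on by a collagen strand, snip it with fine scissors, since pulling loosens the whole piece.

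If it still misbehaves, watch the blade enter. Tissue separating from agarose needs better trimming and blotting, while a rocking block needs to be shorter or reglued. A center that crumbles is probably necrotic, so use the firm rim or harvest at 5 to 6 mm.

For very soft tumors, 400 µm often cuts better, though oxygenation in culture is poorer. Failing that, borrow a Compresstome, which supports the tissue in a tube as it cuts.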